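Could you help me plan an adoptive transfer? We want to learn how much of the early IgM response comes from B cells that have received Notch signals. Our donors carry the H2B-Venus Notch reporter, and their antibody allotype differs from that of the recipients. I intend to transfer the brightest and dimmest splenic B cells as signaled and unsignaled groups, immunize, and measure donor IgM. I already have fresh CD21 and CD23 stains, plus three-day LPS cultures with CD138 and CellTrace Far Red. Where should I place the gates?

Gate on B cell subset first, and only then on Venus. Around half of marginal zone cells are dimmer than a typical follicular cell, although they belong to a Notch-dependent population and express plenty of Hes1. They also show more Ki-67, Irf4 and Blimp1. Your "unsignaled" group could thus contain the signaled cells most ready to produce IgM.

1. Use CD21 and CD23 to display marginal zone and follicular histograms separately. Wherever Venus has two peaks, put the boundary in the valley. Record the percentage below it and the median of the upper peak.
2. In your culture files, display Venus against CellTrace. Expect general fading with division, apart from a small bright population.
3. Take one well-populated generation and compare the Venus-low share in CD138-negative, intermediate and high cells. Expect it to grow with CD138. If so, even division-corrected brightness cannot tell you which plasmablasts had signaled ancestors.
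4. Sort bright and dim fractions and assay Hes1 or Dtx1. Do this before stimulation, because Notch2 and its targets decline in plasma cells. High expression in dim cells argues against calling them unsignaled, but other inputs to these genes mean that it cannot prove current Notch activity.
5. Grow those fractions separately. From each background-subtracted starting value F0, predict F0/2^n at division n, using only predictions above background. Corrected readings below this suggest additional loss, while readings above it suggest fresh synthesis. This proposed control helps distinguish cells that lose Venus from cells that began dim.

Then transfer equal numbers of bright marginal zone, dim marginal zone and follicular cells, and report IgM by those identities. Testing whether the response requires Notch will take a separate perturbation. These expectations rest on correlations in a single reporter line, so let your pilot establish how large the effects are.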